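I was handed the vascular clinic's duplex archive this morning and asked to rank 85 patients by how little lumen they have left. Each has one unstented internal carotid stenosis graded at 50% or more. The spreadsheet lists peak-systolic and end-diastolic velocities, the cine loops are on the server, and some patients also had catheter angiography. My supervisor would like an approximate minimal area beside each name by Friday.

My first thought is to sort by velocity, but that would push long lesions too high. I would expect their viscous resistance to slow the jet, yet in patients they run faster for a given area. So the column I most need is the missing one, total lesion length.

I will measure that length, L, in millimetres, in diastole, using the view where it looks longest. I need the whole narrowing, including its mild shoulders. Duplex length is an unvalidated substitute for angiographic length, so a colleague should measure independently to see whether we agree.

Then I will take the highest peak-systolic velocity (PSV) and end-diastolic velocity (EDV), in m/s, and calculate area in mm² twice:

A = 0.31 × L/(PSV − 2.02)

A = 0.12 × L/(EDV − 0.63)

This could reorder my list. A 9 mm lesion at 2.7 m/s works out near 4 mm², while a 22 mm lesion at 3.0 m/s works out near 7 mm².

If the two estimates differ markedly, I will remeasure. I need PSV above 2.02 and EDV above 0.63, so I should expect to lose a quarter or more of the lesions and distrust values near those limits. I will reject areas larger than the normal distal lumen and flag lesions under roughly 7 mm, where length has no apparent effect. Heavy calcification, near-occlusion and contralateral stenosis of at least 50% go on a separate, unranked sheet.

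Findings differ between labs, so I must check this here. Where angiograms allow, I will take length from them and area from densitometry, since assuming a circle from diameter can nearly halve the area. I will refit velocity against L/A, retest the cutoff, and see whether the model beats velocity alone in held-out patients, with no remaining trend of error with length.

Friday's table will say that these areas are rough, may exaggerate differences, and cannot decide treatment alone.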